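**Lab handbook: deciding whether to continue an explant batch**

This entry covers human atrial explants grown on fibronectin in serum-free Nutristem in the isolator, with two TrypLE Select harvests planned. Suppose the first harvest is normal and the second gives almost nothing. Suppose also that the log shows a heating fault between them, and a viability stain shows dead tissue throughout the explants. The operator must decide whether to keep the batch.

A harvest count reflects living cells that leave the tissue and remain on the dish until collection. In serum-free isolator culture, live atrial explants can keep releasing cells yet yield very little after their first harvest. For those cultures, 10 µg/mL fibronectin in saline for 30 minutes after collection gives a robust second harvest. Here, the stain shows that the tissue itself has died.

1. Match the stain result and temperature log to the affected dishes. The decision rests on this evidence, because bare plastic alone would not show that tissue had stopped releasing cells.
2. Record the failed harvest as tissue death during a heating fault, so that it is not later mistaken for exhaustion or poor attachment.
3. Do not recoat these dishes. Fresh fibronectin offers living cells a surface to grip, but it cannot make dead tissue release them.
4. Have the heating fault corrected before loading another specimen, since new tissue would face the same risk.
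5. Discard the dead explants through the usual human tissue waste route and close the batch.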